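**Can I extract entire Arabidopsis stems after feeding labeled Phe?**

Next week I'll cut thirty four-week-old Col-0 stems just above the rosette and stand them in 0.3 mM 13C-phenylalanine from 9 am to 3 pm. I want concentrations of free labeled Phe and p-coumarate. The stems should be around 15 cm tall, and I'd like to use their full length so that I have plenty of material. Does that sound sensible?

**Best answer**

Extract the bottom 2 cm by itself. With that feed, both labeled compounds are about twenty to thirty times more concentrated there than higher up, so the extra length dilutes your signal and mixes very differently labeled tissues. Whether the base captures label from the xylem or absorbs it directly from the medium is unsettled, but you would sample the same way in either case. Rinse three times, pool the basal pieces in three groups of ten, and report your concentrations as those of the fed cut end.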